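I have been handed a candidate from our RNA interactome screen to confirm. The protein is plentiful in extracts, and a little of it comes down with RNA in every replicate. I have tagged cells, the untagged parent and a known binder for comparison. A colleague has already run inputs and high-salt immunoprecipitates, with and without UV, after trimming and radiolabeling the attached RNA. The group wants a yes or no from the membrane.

First I must overlay the whole autoradiograph on a tag blot of the same membrane, exposed long enough to show faint species. Poor average capture might mean that a few copies bind well and run somewhere unexpected. If I cropped to the predicted mass, I would throw them away.

For each match, I'll require that the label needs UV and that the parent lacks both signals. Unmatched label could be a partner's. Then I'll divide each band's counts, less background, by its own unsaturated tag signal. Using total protein would undersell a form making up a twentieth of the pulldown twentyfold. Its cellular share has to come from the input.

What could fool me? Seeing the form without UV tells me that crosslinked RNA didn't cause the shift, but it could still have arisen in the tube. Particularly for anything running fast, I'll compare fresh and incubated lysates, with and without protease inhibitors, before writing "subpopulation." Precedent for that pattern is thin, so my controls must carry the claim.

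Nor will I call an unlabeled main band a nonbinder. The kinase might simply not reach its RNA.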